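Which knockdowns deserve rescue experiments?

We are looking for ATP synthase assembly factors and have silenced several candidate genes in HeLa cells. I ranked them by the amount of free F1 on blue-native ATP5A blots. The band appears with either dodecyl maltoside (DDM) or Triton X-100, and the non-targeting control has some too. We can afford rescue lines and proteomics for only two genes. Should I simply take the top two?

Best answer: Rebuild the ranking with high-resolution clear-native PAGE before spending anything. Coomassie G-250 can break F1 away from Fo, so your leaders could be knockdowns that leave the enzyme assembled but sensitive to dye. Both detergent conditions included Coomassie, so their agreement cannot exclude this, and F1 in your control is a warning. The breakage is partial, varies among samples and has only been described qualitatively, so you cannot subtract it.

1. Solubilise for 15 minutes on ice in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Titrate from 1–2.5 g DDM per gram of protein, then hold that ratio constant. Spin for 20 minutes at 16,000 × g.
2. Give each supernatant one-tenth volume each of 50% glycerol and 0.1% Ponceau S. Above all, exclude Coomassie from every solution.
3. Apply 5–10 µg to a 3–12% gel with a 3% stack.
4. Fill the cathode chamber with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. These mixed micelles provide the charge. The anode takes 50 mM bis-tris-HCl, and both buffers should be near pH 7.0.
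5. Run at 4°C, using 100 V through the stack and then 200 V, capped at 15 mA. Retain the front.
6. Blot for ATP5A. Divide the holoenzyme signal, near 610 kDa, by everything in the lane, including F1 near 390 kDa and free subunit.
7. Verify the holoenzyme with anti-ATP8, since an incomplete form can migrate near 550 kDa. Your non-targeting control should now have little or no F1.

Choose the genes whose knockdown reproducibly lowers this fraction most, treating close scores as ties because the assay is semi-quantitative. For any former leader that drops out, run a single extract on both gel types. F1 confined to the blue gel suggests that the dye produced your hit.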